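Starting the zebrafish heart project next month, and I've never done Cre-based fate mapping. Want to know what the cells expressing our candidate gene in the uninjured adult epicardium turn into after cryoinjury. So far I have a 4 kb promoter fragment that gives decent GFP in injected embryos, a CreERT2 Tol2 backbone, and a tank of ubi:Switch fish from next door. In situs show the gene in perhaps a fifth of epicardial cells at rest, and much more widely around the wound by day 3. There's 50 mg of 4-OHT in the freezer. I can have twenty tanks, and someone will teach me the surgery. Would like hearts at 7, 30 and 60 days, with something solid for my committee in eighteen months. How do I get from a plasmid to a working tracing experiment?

Build a stable promoter:CreERT2 line, cross it to ubi:Switch, and label adults well before injury. Washout is crucial, because leftover 4-OHT would label cells that turn your gene on around the wound.

Clone the fragment into your backbone, adding a lens marker if it lacks one. Inject about 25 pg each of plasmid and Tol2 mRNA at the one-cell stage and raise 80 to 100 fish. Raise some with the GFP construct too, since embryonic expression doesn't guarantee adult epicardial activity. Around month four or five, screen by crossing to ubi:Switch and raise double transgenics from three independent founders, at about three tanks each. Practice surgery meanwhile.

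Around month eight or nine, test those adults. Start with 5 µM 4-OHT baths in the dark for three nights, with fresh water between. That takes about 2 mg per liter, so treat in groups and budget for more. Keep 10 mM ethanol aliquots frozen, and heat them at 65°C for ten minutes before use to restore potency. Choose a line whose mCherry matches your in situ and whose vehicle controls stay blank even after injury. Breed it immediately.

Around month thirteen, label that generation, wait two weeks and cryoinjure. Collect six to eight hearts each at 0, 7, 30 and 60 days, plus labeled shams and injured vehicle controls. Include a four-week washout group to check for carryover. Stain sections for mCherry with epicardial, fibroblast, mural, endothelial and cardiomyocyte markers, counting each fish as one replicate. That leaves about two months for analysis.

If the fragment fails in adults, you'll need a BAC or knock-in, which would probably overrun your deadline. Request tcf21:CreER now, so you can trace the epicardium as a whole either way.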